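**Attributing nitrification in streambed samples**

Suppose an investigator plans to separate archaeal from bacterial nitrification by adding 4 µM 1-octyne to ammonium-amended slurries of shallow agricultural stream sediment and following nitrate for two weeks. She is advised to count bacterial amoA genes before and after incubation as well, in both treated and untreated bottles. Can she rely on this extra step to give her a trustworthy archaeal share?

She can rely on it to expose bacterial growth under the inhibitor, but it does not itself supply a share. The step is necessary because bacteria in these slurries do grow at the standard dose, even when it is maintained, and nitrate data alone would pass their activity off as archaeal. Gene counts show whether the usual attribution is defensible. They are not rates and cannot be used to correct it.

Run the qPCR on starting and final samples, and measure nitrate plus nitrite in the same bottles. Include a 6 µM acetylene treatment and a control lacking added ammonium.

Read the uninhibited, amended bottles first, because the test depends on bacteria multiplying there. When neither they nor the octyne bottles show growth, lengthen the incubation. When only the uninhibited bottles show it, partition by difference, recognizing that standard primers miss comammox. When growth and nitrate production persist under octyne, a dose series is a sensible but unproven next move, and the rate in hand should be published as "octyne-resistant nitrification".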